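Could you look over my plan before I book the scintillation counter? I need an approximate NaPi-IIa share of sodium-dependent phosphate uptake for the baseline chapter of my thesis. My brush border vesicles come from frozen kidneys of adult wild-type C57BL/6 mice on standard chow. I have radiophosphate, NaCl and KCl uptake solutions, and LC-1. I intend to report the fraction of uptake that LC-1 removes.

Your plan will work. LC-1 inhibits NaPi-IIb and NaPi-IIc as well as NaPi-IIa, which matters when those two carry appreciable uptake. In human kidney vesicles they add roughly 20–40 percentage points to the estimate, and a selective inhibitor such as BAY-767 is needed. Your vesicles come from normal adult mice, where they carry almost none, so LC-1 alone answers your question.

Titrate it in your vesicles from 1 nM to 100 µM, its solubility limit, and choose a concentration on the plateau. Run vehicle and LC-1 in triplicate in both salt solutions, holding DMSO at 1%. Stop uptake after ten seconds at 25°C and pH 7.4 to stay within the linear phase.

For each preparation, take NaCl minus KCl uptake, calling the vehicle result V and the LC-1 result P. Report 100 × (V − P)/V as your approximate NaPi-IIa share, which should be around 80%. As routine controls, confirm that LC-1 leaves phosphate uptake in KCl and sodium-dependent leucine uptake unchanged. Go ahead and book the counter.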